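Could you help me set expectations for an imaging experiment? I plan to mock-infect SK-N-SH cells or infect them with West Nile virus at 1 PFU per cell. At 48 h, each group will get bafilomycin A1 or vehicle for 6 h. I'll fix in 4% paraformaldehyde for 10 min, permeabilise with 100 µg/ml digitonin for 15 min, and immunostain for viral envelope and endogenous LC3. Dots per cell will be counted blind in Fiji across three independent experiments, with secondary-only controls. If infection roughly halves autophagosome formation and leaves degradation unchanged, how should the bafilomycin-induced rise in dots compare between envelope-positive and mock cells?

The rise in LC3 dots under bafilomycin reflects structures that would otherwise have been degraded during those six hours, so it approximately tracks formation. If infection halves formation and leaves each autophagosome's lifetime unchanged, both the starting pool and the accumulation should be about halved.

One thing to consider is that digitonin opens the cholesterol-poor ER less readily than the plasma membrane, and much of the envelope protein faces the ER lumen. You could therefore miss some infected cells. However, 100 µg/ml for 15 minutes after fixation is fairly generous, envelope is abundant at this stage, and you only need to classify cells as positive. Because your comparator is a separate mock culture, missed cells would mostly reduce your sample rather than contaminate the control. LC3 staining generally works well under these conditions.

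Counting could also compress the difference. After six hours of bafilomycin, dots can cluster and merge, particularly in mock cells, which should have more. Erasing a twofold difference would require severe crowding, which would be obvious in the images, so some compression is more likely. Rounded, dying infected cells would be undercounted too, so apply the same morphology criteria to both groups and check integrated punctate intensity if dots overlap.

You should expect dots to increase in both groups, with the absolute rise in envelope-positive cells about half that in mock. As an illustration, mock might go from 6 to 26 dots per cell while infected cells go from 3 to 13. Compare bafilomycin minus vehicle within each experiment, using envelope-positive cells for both infected values. The fold increase could be nearly identical in the two groups, so it would hide the effect you want to measure.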